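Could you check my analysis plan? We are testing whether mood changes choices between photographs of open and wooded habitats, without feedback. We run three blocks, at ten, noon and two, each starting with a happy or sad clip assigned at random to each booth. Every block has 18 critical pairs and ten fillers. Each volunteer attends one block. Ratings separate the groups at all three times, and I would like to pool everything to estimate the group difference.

Go ahead and pool. Dilution becomes a concern when the same people pass through successive inductions and choice blocks, because their choices can respond less each time even while their ratings keep shifting. Your volunteers each attend one block, so every critical trial already follows that person's first induction.

Fit the usual mixed-effects logistic regression to the critical choices, with mood group and time slot as predictors and random effects for volunteer and photograph pair. Report the overall group contrast with its confidence interval. The afternoon data deserve full weight.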